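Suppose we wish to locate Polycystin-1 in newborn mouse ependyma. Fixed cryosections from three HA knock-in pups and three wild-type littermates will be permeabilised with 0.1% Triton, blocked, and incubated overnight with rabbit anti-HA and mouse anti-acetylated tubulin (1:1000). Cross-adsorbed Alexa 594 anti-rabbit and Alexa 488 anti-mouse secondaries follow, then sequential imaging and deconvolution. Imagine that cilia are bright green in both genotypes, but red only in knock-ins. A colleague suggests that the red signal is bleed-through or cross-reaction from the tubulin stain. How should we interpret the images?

Your colleague's concern is reasonable in principle, because acetylated tubulin is very abundant in cilia and Polycystin-1 is scarce. Even a small leak from the green channel could draw a convincing red cilium. However, your wild-type littermates test exactly that. Their cilia carry the same tubulin antibody, the same bright Alexa 488 and the same exposure to the anti-rabbit secondary. Bleed-through or cross-reaction would make them red too, as would off-target binding of anti-HA to a normal ciliary protein.

To rescue that explanation, tubulin staining would have to be so much stronger in knock-ins that leakage was obvious there and undetectable in wild types. With bright green cilia in both, that is implausible. Sequential imaging also leaves little opportunity for leakage, since Alexa 488 is barely excited by the light used for Alexa 594, and cross-adsorption further reduces secondary cross-reaction.

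Processing could create a difference if the genotypes were scaled or deconvolved differently, since both operations can make faint signal look substantial. Provided acquisition and display settings match, this would not selectively produce red cilia in knock-ins. A look at the raw stacks, comparing cilia of similar green intensity, is enough to confirm it.

I would interpret the red signal as specific detection of HA-tagged Polycystin-1 in the cilia of newborn ependyma. Show the two genotypes side by side with identical settings, because the green-positive, red-negative wild-type cilia directly answer your colleague. A knock-in section without the tubulin antibody would be an optional illustration, but your conclusion does not depend on it.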